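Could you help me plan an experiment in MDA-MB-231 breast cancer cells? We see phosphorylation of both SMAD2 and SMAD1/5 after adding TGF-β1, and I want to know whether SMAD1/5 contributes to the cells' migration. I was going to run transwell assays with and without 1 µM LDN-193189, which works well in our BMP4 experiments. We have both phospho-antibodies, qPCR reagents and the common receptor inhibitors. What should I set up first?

First establish a complete block by pairing your LDN-193189 with a low dose of SB-431542. Alone, it only weakens TGF-β-induced SMAD1/5 phosphorylation, even though it abolishes the BMP4 response. Continued migration could therefore lead you to dismiss a pathway that was still running. Inhibited ACVR1 may still present SMAD1/5 to TGFBR1, although this is unproven.

1. Run a TGF-β time course and harvest subsequent blots at the phospho-SMAD1/5 peak, usually near one hour. A late harvest can make natural decay look like inhibition.

2. Prepare unstimulated cells and TGF-β-treated cells with vehicle, 1 µM LDN-193189, low SB-431542, or both drugs. Try 0.125 and 0.25 µM SB-431542. These doses largely spare SMAD2, whose phosphorylation is less sensitive to TGFBR1 inhibition.

3. Add TGF-β with 10 µM SB-431542 as a control that shuts down both arms. Run BMP4 with and without LDN-193189 to verify your stock.

4. Blot for both phosphoproteins and normalize for loading. For each, calculate the remaining response as (inhibited − unstimulated) / (TGF-β alone − unstimulated). The evidence on how much survives LDN-193189 is qualitative, so you need your own value.

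5. Select the lowest SB-431542 dose at which the pair gives about zero for phospho-SMAD1/5 and close to one for phospho-SMAD2. The suggested range comes from only a few mammary lines, so adjust it if necessary.

6. Check by qPCR that ID1 and ID3 induction drops sharply while JUNB induction persists. If JUNB suffers, reduce the SB-431542.

7. Run the transwells with vehicle, each drug and the chosen pair. If LDN-193189 alone reduces migration, that does not show that phosphorylation was abolished, since partial inhibition is enough for some phenotypes.

If you can, confirm the outcome by deleting both SMAD1 and SMAD5. An incomplete knockdown may leave enough protein to give a false negative.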